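Excluding CD14-positive cells is meant to clear monocytes out of a flow cytometry analysis of T cells. In blood this usually costs little. In human liver, some true CD8 T cells bear CD14, probably picked up from myeloid neighbours, and the rule throws away some of the strongest cytokine producers.

A zebrafish reporter used to outline the heart's pacemaker errs by inclusion. It also lights up cells of the heart's outer layer, which accumulate at the atrium in fish lacking both nr2f1a and isl1. The glowing area then suggests abundant pacemaker tissue where there is none.

Whether it removes cells or counts them, a marker acts on everything that bears it, including populations that its first users never considered.

**Worked case**

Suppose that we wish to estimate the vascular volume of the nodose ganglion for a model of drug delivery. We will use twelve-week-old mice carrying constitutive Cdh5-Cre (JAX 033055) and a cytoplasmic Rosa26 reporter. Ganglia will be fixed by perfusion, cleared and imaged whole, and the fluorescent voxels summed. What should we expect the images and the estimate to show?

As in the fish heart, the extent of a signal is being equated with the extent of a tissue. As in the liver, the site contains another cell type that shares the label. Which type cannot be deduced by analogy, but it is known: this strain recombines in nearly all nodose and dorsal root sensory neurons, while sympathetic stellate neurons remain negative. Expect large, round, bright cell bodies among the vessels, probably with axons resembling fine capillaries. The sum will overstate vascular volume.

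This label also records a cell's history. Cdh5 is probably active only briefly in the embryonic sensory lineage, but the excision lasts, so it is the reporter that must be checked in adults.

Section ganglia from several untreated mice, stain for NeuN and CD31, and count reporter-positive neurons, using reporter-negative littermates to judge autofluorescence. Calculate volume only from CD31-positive tubes. For a genetic comparison, Tie2-Cre (JAX 008863) labels endothelium and blood lineages while sparing dorsal root neurons, but confirm that it also spares nodose neurons before relying on it here.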